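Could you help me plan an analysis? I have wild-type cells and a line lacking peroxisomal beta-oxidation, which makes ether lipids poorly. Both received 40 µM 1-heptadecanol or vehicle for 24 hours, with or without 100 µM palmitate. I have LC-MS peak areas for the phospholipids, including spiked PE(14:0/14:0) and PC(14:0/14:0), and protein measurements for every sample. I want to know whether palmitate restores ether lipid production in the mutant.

Analyze phosphatidylethanolamine (PE) and phosphatidylcholine (PC) separately, and judge rescue from PE. Palmitate can restore the mutant's ether PE almost fully while leaving its ether PC unchanged, and it markedly lowers labeled ether PC in wild type. PC alone would miss the rescue, while a total would understate fold recovery and lower your reference.

1. Take PE(O-39:7) as the primary marker and PC(O-37:4) as the secondary one. Confirm that both are abundant and rise with labeling time.
2. Calculate (marker area / class standard area) × standard amount / mg protein, in arbitrary units.
3. Subtract the matching value without heptadecanol to obtain synthesis.
4. Ask whether palmitate raises the mutant's own PE value, then compare that level with both untreated and supplemented wild type.
5. Check that other labeled ether PE species agree. If palmitoyl diacyl PC rises as other PC species fall, suspect altered PC composition before pathway inhibition.

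Evidence for this divergence is limited to HeLa cells at one dose and time, so examine both classes in your line.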